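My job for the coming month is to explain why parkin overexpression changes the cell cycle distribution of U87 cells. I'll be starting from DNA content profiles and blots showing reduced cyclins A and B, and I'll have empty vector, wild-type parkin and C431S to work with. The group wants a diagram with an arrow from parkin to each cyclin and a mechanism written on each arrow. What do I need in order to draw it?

Ordinarily I'd write "degradation" wherever C431S brings the protein back, but that would misread this mutant. In U87 it prevents the loss of both cyclin proteins and also represses their mRNAs poorly. Recovery could come from either route.

First, then, I'll collect RNA and protein together from vector, wild-type and mutant cells. Unchanged mRNA with wild type, or equal repression by both constructs, would let me keep the mutant. If I can't get RNA measurements, the arrows stay blank. For these cyclins I expect weaker repression by C431S, so I should prepare to separate the activities by location.

I'll add a nuclear export signal to the N terminus of wild-type parkin, with the catalytic cysteine untouched, and establish a stable line by lentivirus. I'll image it and fractionate it. Nuclei come down at 850 × g for 5 minutes, and the cytosol gets cleared at 20,000 × g for 90 minutes, with both spins at 4 °C. Lamin B1 will mark my nuclear fraction and tubulin my cytoplasmic one. For parkin I'll calculate nuclear/(nuclear + cytoplasmic) signal, expecting it to drop without reaching zero.

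The step I mustn't skip is matching expression. There will be much less fusion than wild type, and that alone could account for lost repression. I'll titrate the wild-type virus until the parkin bands match, then measure both transcripts and both proteins again.

I expect the fusion to repress neither gene and to lower only cyclin B protein. If matched wild type still lowers cyclin A mRNA and protein, transcription is my lead, though export might also remove degradation in the nucleus. I'll label the cyclin A arrow after testing promoter occupancy and a reporter without the binding site, and I'll add degradation to the cyclin B arrow if ubiquitination and half-life measurements support it.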